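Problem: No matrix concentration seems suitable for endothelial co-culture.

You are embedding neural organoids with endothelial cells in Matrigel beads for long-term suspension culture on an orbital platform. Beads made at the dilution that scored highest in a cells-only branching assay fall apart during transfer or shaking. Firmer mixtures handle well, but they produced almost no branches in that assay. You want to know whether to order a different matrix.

Branching in gel alone does not predict branching on an organoid. The bead is a short-lived vehicle whose breakdown brings endothelial cells to the tissue, where they can connect even if they could not in the gel. Before changing products, embed organoids in 80% matrix with 2,000 cells per µL of final mixture. Expect 60% to be fragile under agitation. These values come from limited Geltrex experience and may shift with Matrigel, so shake neighboring concentrations too, count whole beads and examine CD31 on the tissue. Dilute only if networks are inadequate and softer beads stay intact.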